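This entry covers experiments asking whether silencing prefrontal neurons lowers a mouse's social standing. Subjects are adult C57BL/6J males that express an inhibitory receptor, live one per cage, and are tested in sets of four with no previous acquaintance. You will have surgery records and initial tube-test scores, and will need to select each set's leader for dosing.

Dosing now could make a spontaneous reversal look like a treatment effect, because tube-only strangers often remain unsettled after a week.

1. Stage 30-to-60-minute encounters for every pair in both home cages, since territorial experience helps ranks form.
2. Calculate each male's share of the pair's defensive time, because higher shares predict lower rank, unlike attacks or matched weights.
3. Tube-test for at least seven days, and dose only after four unchanged round robins, so that changes are interpretable.
4. Check your baseline against coin-flip outcomes, because results vary among laboratories.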